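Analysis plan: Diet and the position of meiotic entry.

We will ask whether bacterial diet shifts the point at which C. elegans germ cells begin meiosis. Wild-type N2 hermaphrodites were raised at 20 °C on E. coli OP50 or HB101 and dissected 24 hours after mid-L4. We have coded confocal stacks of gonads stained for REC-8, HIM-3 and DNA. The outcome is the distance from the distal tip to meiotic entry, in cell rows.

Scoring will use the standard stain. HIM-3 can become undetectable despite meiotic entry when RNA regulators are removed, as in gld-1 gls-1 mutants, where phospho-SUN-1 is needed alongside REC-8 and nuclear shape. Both groups here are wild type, with those regulators intact, so no additional antibody is required.

For each gonad, we will record the first row where nucleoplasmic REC-8 falls, chromosomal HIM-3 appears and nuclei become crescent-shaped. We will then decode the images and compare distances between diets, using one gonad per animal.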